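Dear student,

Poorly soluble substances sometimes do less when you supply more. Pharmacists meet this in slowly disintegrating gel films loaded with drug nanoparticles. A heavily loaded film can release a smaller mass than a lightly loaded one, probably because dissolved drug precipitates before escaping. Performance at one loading is therefore a poor guide to another.

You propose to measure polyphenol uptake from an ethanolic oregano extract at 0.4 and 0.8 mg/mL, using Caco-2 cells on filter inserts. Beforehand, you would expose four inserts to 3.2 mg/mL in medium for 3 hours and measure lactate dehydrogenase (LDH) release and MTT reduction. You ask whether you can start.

Your pilot relies on a heavy load of water-shy material delivering the greatest exposure, yet crowding can make such material unavailable. The medium is your gel, and the membrane-damaging constituents are your drug. You could underestimate their harm and then report entry through broken membranes as uptake.

Please revise it first. Extracts like this can leave LDH at baseline at high doses, possibly by precipitating, while doses four to eight times lower cause leakage that early MTT misses. Run seven twofold steps from 0.05 to 3.2 mg/mL, with equal ethanol and vehicle and full-lysis controls. Spin cell-free mixtures briefly and see whether absorbance loss at 370 nm grows with dose. Then read the LDH curve upward, accepting only doses below the first that exceeds 10% release.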